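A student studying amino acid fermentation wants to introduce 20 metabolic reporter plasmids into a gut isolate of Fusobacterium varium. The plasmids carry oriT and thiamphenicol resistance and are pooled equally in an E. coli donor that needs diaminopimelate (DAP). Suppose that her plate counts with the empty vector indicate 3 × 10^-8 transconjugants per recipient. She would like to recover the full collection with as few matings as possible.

**Question 1. What should she try in order to improve transfer?**

She should test a 15-minute exposure of the recipient to 12% (vol/vol) ethanol, followed by a wash. In the related F. animalis, where untreated efficiency is just 10^-8 to 10^-7, this can give around a fourfold improvement, while 15 minutes at 42°C offers no clear advantage. Simply borrowing heat shock from other bacteria could therefore waste most of her potential yield. However, that guidance comes from a single strain, and useful stresses vary among species. She must compare ethanol, heat and no treatment in her isolate.

**Question 2. How should she run and judge the comparison?**

She can begin with the F. animalis conditions. She grows the donor with DAP for about 9 hours and several independent recipient cultures anaerobically for about 6 hours in tryptic soy broth plus hemin (5 µg/mL) and menadione (1 µg/mL). After harvesting at 3,500 × g for 5 minutes and washing without antibiotics, she divides each recipient culture three ways, applies the treatments and washes again, taking viable counts before and after.

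Each portion joins the donor in 1 mL of supplemented broth, is pelleted at 1,500 × g for 5 minutes, and is spotted on Columbia agar with hemin, menadione and 300 µM DAP. After 18 to 20 anaerobic hours at 37°C, she selects anaerobically on DAP-free plates with 5 µg/mL thiamphenicol.

A useful treatment must increase total colonies, because transconjugants per survivor can rise through killing alone. If few cells survive, she lowers the dose or time.

**Question 3. How large should the final mating be?**

A 95% chance of complete recovery requires about k × ln(20k) independent transconjugants, which is 120 when k is 20. Dividing by 3 × 10^-8 gives 4 billion recipients, or 1 billion if she confirms a fourfold higher yield. She should add extra for siblings and pool imbalance, then genotype to find all 20.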